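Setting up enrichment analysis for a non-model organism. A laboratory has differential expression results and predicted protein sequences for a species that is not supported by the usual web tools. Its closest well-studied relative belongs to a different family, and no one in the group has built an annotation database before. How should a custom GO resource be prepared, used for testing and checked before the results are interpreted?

Annotate the species' own proteins with eggNOG-mapper and InterProScan, then test the resulting gene-to-GO table with clusterProfiler's enricher function. This needs only two plain tables and captures more than borrowing annotations from one distant relative.

To prepare the resource:

- Check protein completeness with BUSCO, and choose one representative protein per gene, with IDs matching the expression results.
- Run eggNOG-mapper with an appropriate taxonomic scope and InterProScan with --goterms. Merge and deduplicate the results, keeping their sources.
- Using one GO release, update obsolete terms, add ancestors through is_a and part_of, and apply taxon constraints. Do not assume the testing tool adds ancestors. For a plant, review conflicts before deleting whole branches and keep terms with sound experimental support in green plants, since some sit under parents defined around animals.
- Save a TERM2GENE table (GO ID first, gene second), a TERM2NAME table and all version numbers.

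To run the test:

- Use as background the annotated genes that were tested for differential expression, since the whole genome would mostly reveal tissue bias.
- Test upregulated and downregulated genes separately for each ontology, with term sizes of 10 to 500 and a Benjamini-Hochberg cutoff of 0.05.
- Choose fgsea on all ranked genes if few are significant, goseq if length bias matters, or topGO to reduce redundancy among related terms.

Before interpreting:

- Check coverage in both the list and background. Roughly 40 to 70 percent is common, and a very low figure often means mismatched IDs.
- Confirm that a dozen familiar genes have sensible terms, and that random gene lists rarely give significant results.
- Inspect the genes behind leading terms, as one tandem family, fragmented gene or contaminant can create a signal.

Report the functions as predicted, and put most weight on themes that both annotation sources support.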